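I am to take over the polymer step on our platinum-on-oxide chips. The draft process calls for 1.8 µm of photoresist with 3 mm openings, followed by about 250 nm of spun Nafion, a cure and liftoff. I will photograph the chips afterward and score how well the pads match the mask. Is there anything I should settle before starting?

What stands out is that the 1.8 µm resist is being used to lift off spun Nafion. It sounds ample for 250 nm, yet roughly 15–20 µm helps this material pattern properly. That isn't backed by controlled evidence, so I'll check that the resist survives coating and the pads emerge whole and unconnected. I would try thick and thin side by side first only if switching took serious development or blurred features I need. Neither applies to these chips, so I'm changing the draft to 15–20 µm of AZ 4620.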